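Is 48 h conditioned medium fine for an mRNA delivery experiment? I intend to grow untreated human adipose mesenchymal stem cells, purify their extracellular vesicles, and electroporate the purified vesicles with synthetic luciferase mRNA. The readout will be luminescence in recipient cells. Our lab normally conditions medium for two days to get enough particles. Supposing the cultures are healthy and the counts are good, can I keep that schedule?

You can keep it. Early harvesting matters when the stem cells themselves are nanoelectroporated with plasmid and package the resulting transcript. In that process, vesicle mRNA tops out near 8 h and declines fast, so collection runs from 0 to 16 h. Your mRNA is added after the vesicles have been purified, which means there is no cargo peak during culture for you to miss. The culture only has to supply the vesicles. Condition the medium for your normal 48 h, purify, and load as planned.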